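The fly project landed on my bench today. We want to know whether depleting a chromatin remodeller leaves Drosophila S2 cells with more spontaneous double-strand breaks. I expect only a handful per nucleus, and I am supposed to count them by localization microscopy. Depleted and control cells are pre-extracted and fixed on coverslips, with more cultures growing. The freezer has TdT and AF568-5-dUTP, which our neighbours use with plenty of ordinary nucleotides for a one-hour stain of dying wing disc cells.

Can I borrow their recipe? A dying cell offers so many ends that missing lots of them hardly matters. With my handful, each unlabelled site changes the answer. TdT apparently takes up natural dNTPs far more readily than the bulky dye version, so an end can acquire a tail and still be invisible. My priority is getting dye onto as many ends as possible. Brightness comes later.

I'll give each coverslip 100 µL of reaction buffer containing 50 µM dye-dUTP, just 10 µM total dNTPs and about 4 µL of kit enzyme. It gets 12 hours at 37 °C, well humidified and away from light, then three PBS washes and a 30-minute block.

That mechanism is an inference, and I don't know the efficiency in fly cells. First, then, I'll damage one batch uniformly and try several times and dNTP levels, choosing a point where counts above background stop climbing and the no-TdT sample stays quiet. Replication also exposes 3′ ends, so I need to check that overlap with MRE11, corrected for chance, rises after deliberate breakage but not after fork stalling alone.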